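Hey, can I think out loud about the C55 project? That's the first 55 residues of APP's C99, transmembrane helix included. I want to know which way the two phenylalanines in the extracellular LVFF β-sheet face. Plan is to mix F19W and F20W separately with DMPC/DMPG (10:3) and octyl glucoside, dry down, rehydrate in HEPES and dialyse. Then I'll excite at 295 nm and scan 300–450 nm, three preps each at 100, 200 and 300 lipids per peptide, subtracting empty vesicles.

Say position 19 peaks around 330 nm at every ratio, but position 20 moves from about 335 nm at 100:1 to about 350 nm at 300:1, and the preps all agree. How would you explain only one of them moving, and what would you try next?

Emission near 330 nm indicates a sheltered tryptophan, while 350 nm indicates water exposure. Neighbouring side chains in a β-strand point in opposite directions, so the two positions can respond independently.

Scattering or imperfect subtraction of the water Raman band, near 328 nm, could distort weak spectra. However, matched vesicle blanks should remove most of this, and a 15 nm artefact confined to one mutant is unlikely. Tryptophan could also alter packing, but the substitution is conservative and is the same at every ratio.

The likeliest reading is that position 19 faces into the bilayer and stays buried, while position 20 faces outward. At 300:1 it sees water, and at 100:1 crowding promotes dimers or larger assemblies that cover it. This remains an inference, since wavelength alone cannot distinguish burial in lipid from burial in protein.

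Next, add unlabelled wild-type C55 to F20W at 300:1 until the total ratio reaches 100:1. With tryptophan and lipid held constant, a return towards 335 nm would support association. Brominated or spin-labelled lipids should preferentially quench position 19, while acrylamide should quench position 20 best at 300:1. Crosslinking or FRET could then confirm association, and infrared spectra could check that the β-sheet persists.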